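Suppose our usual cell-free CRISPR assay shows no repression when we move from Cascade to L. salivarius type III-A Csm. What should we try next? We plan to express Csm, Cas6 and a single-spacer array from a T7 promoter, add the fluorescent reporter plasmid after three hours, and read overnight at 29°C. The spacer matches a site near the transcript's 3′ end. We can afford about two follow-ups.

Best answer: Look first at what stayed the same when the effector changed. Steps that boost one system tend to become routine, and then escape suspicion when they hinder the next.

For you, that step is the wait before adding reporter. It benefits Cascade but, for reasons nobody has pinned down, can make functional Csm appear inert. You might spend both follow-ups redesigning sound constructs.

Use the first to repeat the assay with every plasmid added at the outset, at 1 nM effector and 0.5 nM reporter, testing several guides near the transcript's 5′ end beside your current guide and a nontargeting control. Read straight away for 16 hours. If that is negative, keep the simultaneous start and spend the second on other early sites. The evidence on position is slim, but an active complex may give no repression at a site as late as yours.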